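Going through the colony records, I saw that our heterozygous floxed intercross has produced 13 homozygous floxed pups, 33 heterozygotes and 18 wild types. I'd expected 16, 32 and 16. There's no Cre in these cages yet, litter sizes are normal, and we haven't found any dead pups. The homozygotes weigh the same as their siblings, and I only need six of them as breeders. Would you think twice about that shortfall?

No, that's ordinary Mendelian scatter. With 64 pups, you expect 16 homozygotes with a standard deviation of about 3.5, so 13 is less than one standard deviation low. A chi-square test against 1:2:1 gives 0.84 with two degrees of freedom, or p of about 0.66. Normal litter sizes and weights also fit a harmless floxed allele.

Go ahead and pick your six breeders, from different litters if you can, and set them up at six to eight weeks old. Confirm their genotypes on a fresh sample, and keep a spare or two until the first litters arrive.

If a conditional knockout is next, cross them to your Cre line, then cross the Cre-positive flox/+ offspring back to flox/flox mice. That gives a quarter conditional knockouts and a quarter Cre-negative flox/flox littermates, provided the loci are unlinked. Check which parent should carry your Cre, since some drivers recombine in the germline of one sex. Once the homozygotes are breeding, you can maintain the stock with homozygous pairs and retire the intercross to free up cages.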